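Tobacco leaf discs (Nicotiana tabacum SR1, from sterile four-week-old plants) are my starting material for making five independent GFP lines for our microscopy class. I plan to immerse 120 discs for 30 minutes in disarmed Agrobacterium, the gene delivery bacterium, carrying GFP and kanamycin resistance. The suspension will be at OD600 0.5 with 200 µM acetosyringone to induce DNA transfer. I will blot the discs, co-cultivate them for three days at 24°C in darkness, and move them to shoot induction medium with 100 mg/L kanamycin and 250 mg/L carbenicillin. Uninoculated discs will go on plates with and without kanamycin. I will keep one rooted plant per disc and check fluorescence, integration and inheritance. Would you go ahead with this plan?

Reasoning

The final evidence will be green fluorescence, an integration result and the segregation of seedlings from each rooted plant. For those to mean five independent lines, each plant has to carry the gene in its own genome, pass it on, and descend from a separate transformation event. The least certain step is from a shoot growing on kanamycin to a plant that is transformed throughout.

Could escapes or chimeras slip through? Transformed cells can shelter their neighbors by inactivating kanamycin, so a few may appear. But 100 mg/L is a normal selective dose for tobacco, and the uninoculated discs will show both that the tissue regenerates and that the drug stops it. A chimera whose reproductive cells lack the gene would give no fluorescent seedlings, so the inheritance check removes it.

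What about lingering Agrobacterium imitating a positive? Surviving bacteria could supply template for a PCR, and transient expression can make freshly inoculated tissue glow. However, blotting limits the bacterial load, carbenicillin at 250 mg/L suppresses regrowth, and transient expression fades long before rooting. Neither would produce Mendelian segregation of fluorescence in the next generation.

Might two lines really be the same event? Shoots from one callus can be clones, but cells on separate discs receive their DNA separately. Keeping one plant per disc settles that.

Then are 120 discs enough? SR1 transforms and regenerates readily, and the bacterial density, acetosyringone and three days at 24°C are all ordinary conditions. Suppose, pessimistically, that only a fifth of the discs give a rooted plant and half of those are lost to silencing, dim expression or failed inheritance. That takes 120 to 24 and then to 12, still more than twice the number needed. A microscopy class also has no need for matched expression or single insertions.

Yes, I would go ahead as planned. I am confident that this will yield five independent, heritable GFP lines for the class.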